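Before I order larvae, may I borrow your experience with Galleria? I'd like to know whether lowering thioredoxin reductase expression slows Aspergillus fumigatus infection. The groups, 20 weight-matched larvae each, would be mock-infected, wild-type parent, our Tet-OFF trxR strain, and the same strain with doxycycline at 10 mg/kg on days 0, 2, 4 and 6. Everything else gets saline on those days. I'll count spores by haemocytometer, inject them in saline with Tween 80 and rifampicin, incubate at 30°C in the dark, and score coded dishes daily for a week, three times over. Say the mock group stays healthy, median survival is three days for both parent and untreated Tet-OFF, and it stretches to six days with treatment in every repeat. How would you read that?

I'd read that as good evidence that lowering trxR expression slows the infection. The untreated Tet-OFF strain kills as fast as its parent, so the construct hasn't weakened it, and the healthy mocks show that the larvae tolerate repeated injections.

My one hesitation is that only one group gets doxycycline, so could the drug be protective by itself? Your dose is roughly 10 µg per gram of larva, and A. fumigatus normally grows well at comparable concentrations, which is why the Tet system is usable. Clearing bacteria is unlikely to buy three days either, given the rifampicin and the healthy mocks. Thioredoxin reductase, meanwhile, is central to fungal redox balance and growth, so repression is much the likelier cause. A parent-plus-doxycycline group would let you show that directly, and I'd expect it to die at about three days.

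Compare the survival curves with a log-rank test stratified by repeat, and describe the result as delayed killing. The later deaths would fit incomplete repression or drug levels falling between doses.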